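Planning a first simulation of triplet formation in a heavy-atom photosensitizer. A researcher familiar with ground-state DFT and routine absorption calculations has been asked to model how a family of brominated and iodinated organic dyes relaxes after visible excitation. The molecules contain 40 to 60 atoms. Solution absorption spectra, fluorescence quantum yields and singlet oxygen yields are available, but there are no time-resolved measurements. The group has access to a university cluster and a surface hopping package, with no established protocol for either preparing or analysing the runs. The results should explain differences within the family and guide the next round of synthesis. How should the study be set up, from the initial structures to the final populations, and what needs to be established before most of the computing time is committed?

Establish first whether crossing is fast enough for surface hopping. Such dyes often take hundreds of picoseconds or longer, making calculated rates the better default.

1. Estimate singlet lifetimes by dividing fluorescence yields by Strickler–Berg radiative rates. Singlet oxygen yields give lower bounds on triplet yields. A few borrowed lifetime measurements would be valuable.
2. Choose a matched bromo/iodo pair, settle protonation states and conformers, and calculate geometries and frequencies in continuum solvent.
3. Compare Tamm-Dancoff PBE0, CAM-B3LYP and BHLYP or M06-2X against the spectra and ADC(2) singlet–triplet gaps. Include about ten singlets and ten triplets, with all-electron relativistic spin–orbit couplings. For iodine directly on a planar core, add roots until the iodine lone-pair (nπ*) and carbon–iodine σ* states appear, since the low ππ* states couple mainly to these. Reject functionals that put them far below ADC(2), as B3LYP can despite fitting the absorption.
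4. Calculate golden-rule rates from relaxed S1 to nearby triplets, including Herzberg–Teller terms. Check that the experimental ranking is reproduced and survives gap shifts of 0.1 to 0.2 eV.
5. If crossing takes a few picoseconds or less, pilot ten Wigner-sampled trajectories with 0.5 fs steps and decoherence correction, checking cost, energy conservation and nonzero couplings. Include the strongly coupled high states. For rigid dyes, a linear vibronic coupling model reaches longer times cheaply.
6. Extend the validated method across the family. For dynamics, use 100 to 200 trajectories per dye, sum the triplet sublevel populations and bootstrap the uncertainties.

Final populations from short runs are not quantum yields, so base synthesis recommendations on how halogen identity and position change gaps, couplings and rates.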